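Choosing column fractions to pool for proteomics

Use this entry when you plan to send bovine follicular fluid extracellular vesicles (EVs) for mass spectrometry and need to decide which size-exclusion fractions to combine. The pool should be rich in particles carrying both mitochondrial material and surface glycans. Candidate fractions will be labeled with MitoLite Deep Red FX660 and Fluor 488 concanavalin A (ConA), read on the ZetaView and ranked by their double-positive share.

The ranking depends on MitoLite going in before ConA. Although the dyes have different targets, adding them together leaves almost no MitoLite signal, so a fraction worth keeping can appear to contain no double positives.

1. Adjust a sample of each fraction to about 1 × 10¹⁰ particles/mL in PBS and take 10 µL. This keeps the amount of dye per particle comparable across the column.

2. Dilute MitoLite stock 1:40 in PBS, add 1 µL and incubate at room temperature away from light. Leave ConA out for now, because this period with MitoLite alone is what preserves the red signal. Start with one hour, although the ideal interval is undetermined.

3. Without washing, add 1 µL of 480 nM ConA and continue until two hours have passed since step 2 began. Avoid a stronger solution. At 640 nM, ConA added together with MitoLite saturates the fluorescence from these EVs.

4. Add 988 µL of PBS to reach 1 mL, then record scatter, both colors and their colocalization. Divide each fluorescent concentration by the scatter concentration, so that a fraction cannot rank highly just by containing more particles.

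5. Before processing the whole set, take one preparation through these steps beside a single stain for each dye, with equal doses, volumes and exposure times. Include both dyes in PBS without EVs to reveal any counts from the reagents themselves.

6. Compare each color's positive share with its single stain. Expect about two thirds or more to remain. A drop larger than the variation among replicates means that double positives should be treated as undercounted, and the first adjustments to try are less ConA or more time with MitoLite.

7. Fix one schedule for all fractions, so that timing differences do not enter the ranking. Stain them all with MitoLite first, and pool unstained material from those with the highest double-positive shares.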